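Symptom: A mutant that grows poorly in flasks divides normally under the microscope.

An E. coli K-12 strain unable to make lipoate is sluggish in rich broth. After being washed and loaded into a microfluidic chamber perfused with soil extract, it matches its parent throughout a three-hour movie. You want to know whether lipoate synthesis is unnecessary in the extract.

Likely cause: The cells may have brought lipoate from the broth. Neither washing nor perfusion removes enzyme-bound cofactor, which works repeatedly. A starting content Q permits about log2(Q/Qmin) divisions, where Qmin is the minimum needed in the chamber. An eightfold surplus covers three divisions. Sluggishness in flasks does not exclude this, because demand there may be higher.

Fix: Confirm the lipoate requirement in defined medium, then find a dose that limits yield while preserving viability. Pre-grow both strains at that dose and at an ample one. Film all four inocula with and without lipoate in the feed, titrating this rescue dose separately. Follow lineages for more generations, watching for late arrest, and score cells that never start dividing separately.

Interpretation: If only the depleted mutant stalls and lipoate rescues it, stored cofactor probably concealed the requirement. Failed rescue suggests starvation damage, poor delivery or a role for a pathway intermediate. Sustained normal division after depletion supports dispensability.

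This explanation rests on indirect evidence from another organism and cofactor, so let these controls decide.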